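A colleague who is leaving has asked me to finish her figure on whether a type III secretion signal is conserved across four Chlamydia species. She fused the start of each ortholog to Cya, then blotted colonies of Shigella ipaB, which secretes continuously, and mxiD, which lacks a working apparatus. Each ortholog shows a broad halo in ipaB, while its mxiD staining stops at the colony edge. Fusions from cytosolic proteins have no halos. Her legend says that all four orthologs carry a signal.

A halo forms when a fusion leaves the bacteria, spreads beyond the colony and is caught on the membrane, where the antibody finds it. Enough protein has to collect there to be seen, and a secreted fusion can fall short of that. This is why an ortholog without a halo could not be described as having lost its signal. I would have to test it in liquid culture and judge the released amount against its expression.

Going through her membranes, I find no such ortholog. All four have halos, and those halos vanish in mxiD even though the fusions are made there, so release depends on the type III apparatus. The cytosolic fusions behave as they should. The plates answer her question, and liquid retesting is unnecessary.

I will place the two strains side by side for each species, include the controls, and keep her conclusion. The legend will name the colony blot as the evidence and say that Shigella recognizes all four N-termini. Whether the native proteins reach the host cell is a matter for a different experiment.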